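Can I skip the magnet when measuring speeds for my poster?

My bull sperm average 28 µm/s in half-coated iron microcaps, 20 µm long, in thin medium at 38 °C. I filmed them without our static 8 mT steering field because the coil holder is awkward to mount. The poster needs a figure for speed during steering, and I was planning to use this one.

Mount the holder, because your figure could be about 40% too low. A field of that strength can make capped sperm travel 1.6–1.7 times faster at the same beat frequency. Holding the head against sideways swinging probably changes the tail's stroke, so each beat achieves more.

Until you can film, quote 28 × 1.6, or about 45 µm/s, clearly labelled as an estimate. Support for that multiplier is slim, so follow the same cells with the coils off and on, check that empty caps don't drift, and report the measured guided speed.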